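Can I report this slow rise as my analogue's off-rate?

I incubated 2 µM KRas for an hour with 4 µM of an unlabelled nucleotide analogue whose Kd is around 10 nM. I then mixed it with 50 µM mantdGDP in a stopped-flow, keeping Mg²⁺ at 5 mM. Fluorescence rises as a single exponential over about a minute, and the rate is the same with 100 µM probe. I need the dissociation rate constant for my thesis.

People normally read the slow rise as competitor release, which can mislead when KRas starts out nucleotide-free. Some empty protein may convert slowly from a non-binding state, so those experiments need a competitor-free trace and, if it shows that phase, a conversion step in the fit.

Your KRas, however, was already saturated with analogue, leaving essentially no empty pool. The usual reading holds. Fit F(t) = F∞ − A·exp(−kt) and report k as koff. The unchanged rate at doubled probe shows that analogue rebinding is negligible.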